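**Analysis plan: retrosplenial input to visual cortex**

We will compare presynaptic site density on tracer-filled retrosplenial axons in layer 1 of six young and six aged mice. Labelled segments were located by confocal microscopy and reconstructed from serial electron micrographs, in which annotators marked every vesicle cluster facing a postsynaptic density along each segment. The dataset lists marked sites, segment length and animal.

Density will be calculated as marked sites divided by reconstructed length.

Calibration would matter if swellings in a fluorescent fill stood in for synapses, because some swellings have none and some synapses lie between them. Those errors vary between labs and need checking locally. Here, each site was identified by its ultrastructure, and the whole segment was searched, so neither error arises.

We will therefore apply no correction. We will compute one density per mouse and report the difference between ages, with a 95% interval that treats mice as the independent units.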